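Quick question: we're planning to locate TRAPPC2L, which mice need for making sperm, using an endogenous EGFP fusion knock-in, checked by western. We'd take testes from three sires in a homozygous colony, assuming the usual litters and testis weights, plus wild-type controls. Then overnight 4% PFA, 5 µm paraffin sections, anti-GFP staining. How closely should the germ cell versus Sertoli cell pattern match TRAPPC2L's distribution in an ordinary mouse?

It should match closely. At the level of germ cells versus Sertoli cells, I'd take the knock-in pattern as a good guide to where TRAPPC2L normally is.

The fusion is expressed from the endogenous locus, so the native promoter and enhancers determine which cells make it and when. EGFP is larger than TRAPPC2L, which has to fit into a multiprotein complex, so it's natural to wonder whether you'd be staining a defective protein. Your colony largely answers that. Homozygous males have no untagged copy, and they need this protein to make sperm. If the tag seriously disrupted it, you'd expect small testes or poor fertility, yet these males sire the usual litters and have normal testis weights. Enough fusion protein is evidently working in the cells that need it. A subtle effect on activity remains possible, but would be unlikely to change which cell type contains the protein. Your western also checks that the GFP signal belongs to the full-length fusion.

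Overnight PFA and paraffin embedding are suitable here. Processing quenches much of EGFP's own fluorescence, but you're detecting it with an antibody, with the usual antigen retrieval. Wild-type sections stained alongside will show how much signal is background.

In 5 µm sections, you can identify Sertoli cells by their pale basal nuclei, prominent nucleoli and cytoplasm extending towards the lumen, and germ cells by their layer and nuclear shape. Compare tubules at matching stages, and report the pattern that is consistent across the three sires and absent from wild type as TRAPPC2L's distribution between those cell types.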